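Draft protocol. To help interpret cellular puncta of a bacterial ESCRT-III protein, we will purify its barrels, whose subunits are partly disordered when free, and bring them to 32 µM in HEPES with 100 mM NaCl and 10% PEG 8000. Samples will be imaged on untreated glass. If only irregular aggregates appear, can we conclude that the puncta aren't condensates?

Comments. This tests a single, preassembled form of the protein. Assembly can immobilise flexible segments, which probably explains why some complexes clump under crowding although their components can condense. Your aggregates would describe barrels, whereas chaperones in the cell may supply free subunits. You could be dismissing condensates on a false negative, so amend the protocol as follows.

1. Use light scattering and circular dichroism to find the least urea that dissociates the barrels but preserves the core, starting near 3 M and adjusting the concentrations below to match.
2. Premix the protein in 4 M urea before adding PEG and salt, and keep 3 M in the final sample.
3. Image this beside the original mixture. Spheres would establish a capacity to condense, though not the nature of the puncta.
4. Test an assembly-defective mutant without urea, where droplets would point to disassembly rather than denaturation.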